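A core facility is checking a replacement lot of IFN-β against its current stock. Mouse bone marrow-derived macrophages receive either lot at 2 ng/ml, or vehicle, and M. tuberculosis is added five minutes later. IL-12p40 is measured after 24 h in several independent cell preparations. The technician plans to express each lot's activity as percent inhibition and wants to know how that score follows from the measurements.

Let B be the p40 concentration that a preparation produces with infection alone. Treatment multiplies this by a factor R, so the treated concentration is T = B × R. Dividing by the matched control removes the preparation's baseline and leaves R = T/B. Percent inhibition is then 100 × (1 − R).

This score makes sense as a measure of activity if active IFN-β pushes R below one. Whether it does depends on how long the cells have had the cytokine before sensing bacteria. After 8–12 h, R can exceed one for both p40 and TNF-α, even with increased IL-10, and a fully active lot would score as negative inhibition. With a lead of 0–2 h, suppression dominates, much of it mediated by IL-10.

Here the lead is five minutes for both lots, well inside the suppressive window. The technician's score therefore applies as it stands. Calculate 100 × (1 − T/B) for each lot within each preparation, then report the mean paired difference between lots with its confidence interval.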